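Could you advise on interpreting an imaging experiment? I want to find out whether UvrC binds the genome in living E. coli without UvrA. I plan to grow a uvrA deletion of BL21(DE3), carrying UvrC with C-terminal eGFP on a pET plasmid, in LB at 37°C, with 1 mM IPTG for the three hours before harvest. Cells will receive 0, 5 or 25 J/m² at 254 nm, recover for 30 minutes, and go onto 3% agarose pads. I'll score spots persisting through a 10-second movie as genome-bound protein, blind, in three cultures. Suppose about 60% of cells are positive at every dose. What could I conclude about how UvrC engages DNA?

A spot lasting ten seconds shows that fluorescent protein is concentrated and nearly immobile, but it does not identify what holds it there.

The main risk is aggregation. Three hours of full T7 induction at 37°C will produce UvrC-eGFP far above the very low native UvrC level, under conditions that commonly yield inclusion bodies. These can remain fluorescent, stay still throughout a movie and form regardless of UV. They could easily account for 60% positive cells, and blind scoring would not distinguish them from bound protein.

Overexpression could also conceal a real damage response, because a few lesion-bound molecules would be difficult to see against the bright background. The flat dose response therefore cannot establish that binding is indifferent to damage.

This result would support no firm conclusion about how UvrC engages DNA, and aggregates are the likeliest explanation. The experiment should be repeated near native expression, using the chromosomal locus or a weak promoter, with the fusion checked for complementation of a uvrC deletion. Polar spots outside the stained nucleoid, refractile bodies and insoluble fusion protein would indicate aggregation. Nucleoid-associated spots that diminish with a DNA-binding mutant would support UvrA-independent binding, and their UV dependence could then be interpreted.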